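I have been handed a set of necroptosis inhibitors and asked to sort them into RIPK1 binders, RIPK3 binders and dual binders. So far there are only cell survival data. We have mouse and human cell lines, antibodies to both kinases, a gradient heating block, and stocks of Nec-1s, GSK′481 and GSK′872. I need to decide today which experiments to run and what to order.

What would make a RIPK3 negative believable? I need a control that responds. Heating cells should work for RIPK1, but I expect GSK′872 to leave endogenous RIPK3 melting just like vehicle in either species. I could end up filing dual binders under RIPK1.

So I will order species-matched recombinant kinase domains now, for dye-based melts and ADP-detection assays, using GSK′872 at 30 µM and 1 µM respectively. I will mark a compound as probably sparing RIPK3 only when it is inactive in both assays and GSK′872 works in both.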